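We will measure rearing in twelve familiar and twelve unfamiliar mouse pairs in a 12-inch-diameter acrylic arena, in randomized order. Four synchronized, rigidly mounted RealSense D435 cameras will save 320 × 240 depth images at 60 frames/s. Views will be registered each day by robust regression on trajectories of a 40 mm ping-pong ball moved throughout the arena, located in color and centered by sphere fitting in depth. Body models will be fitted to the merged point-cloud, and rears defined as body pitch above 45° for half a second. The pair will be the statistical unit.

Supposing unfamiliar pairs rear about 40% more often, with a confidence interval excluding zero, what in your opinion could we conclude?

Your pitch estimates depend on the four views agreeing, so I first considered whether registration error could smear the body enough to create or hide rears. Sphere fitting gives each camera the same ball center, the trajectory covers the arena, and robust regression discounts bad detections. I would expect residuals of roughly a few millimeters. Even a 3 mm error between the ends of a 60 mm body changes pitch by only about 3°, which affects only borderline rears. With rigid mounts, daily calibration and randomized order, that error also has no reason to favor unfamiliar pairs, let alone by 40%.

Your definition could also include upright sparring or climbing on the partner, which may be commoner among strangers. Ordinary sniffing and following will not hold the body above 45° for half a second, however, and rearing is frequent enough that it would take a lot of conspicuous fighting to supply the whole excess. A glance at close-contact events would show that.

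I would conclude that unfamiliar pairs really do rear about 40% more often than familiar pairs in this arena, with the uncertainty your interval gives. The pair is the right unit. The result does not by itself say whether exploration, vigilance or arousal drives the increase.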